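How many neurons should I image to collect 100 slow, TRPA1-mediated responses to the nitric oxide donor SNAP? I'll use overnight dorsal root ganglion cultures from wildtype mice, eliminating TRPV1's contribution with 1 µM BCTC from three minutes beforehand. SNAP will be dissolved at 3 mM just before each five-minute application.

Best answer: Most people would worry about SNAP decomposing, but you're making it fresh. A subtler issue is that you disable one channel and count on its neighbour, when losing a protein can weaken whatever it maintains. TRPV1 deletion can nearly wipe out slow SNAP responses, possibly for that reason, even with mustard oil responses intact. Findings differ among labs and agonists, so anyone using knockouts should pilot theirs.

That problem needs lasting loss of TRPV1, however, and your cells have it working until minutes before the stimulus. Acute blockade leaves most slow responses in place.

So budget in the ordinary way, dividing the responders wanted by the expected rate. At roughly one in six, plan on 600 neurons, count onsets later than about a minute, and adjust the total to your own rate.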